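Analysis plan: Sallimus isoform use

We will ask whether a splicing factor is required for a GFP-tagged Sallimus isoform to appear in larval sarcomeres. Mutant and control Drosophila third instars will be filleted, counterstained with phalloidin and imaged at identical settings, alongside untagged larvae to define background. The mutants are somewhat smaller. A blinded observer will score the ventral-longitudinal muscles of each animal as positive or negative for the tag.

The standard approach is to compare the same muscles at the same stage, and it suits this study. Body size would matter if we were comparing sarcomere lengths, which increase with larval size, most likely within an instar too. Laboratories disagree on that trend, so we would then check it against fibre length in our controls. Our outcome, however, is whether the tag is present, and a shorter sarcomere does not change that score. We will compare the proportions of positive larvae by Fisher's exact test, with no size correction.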